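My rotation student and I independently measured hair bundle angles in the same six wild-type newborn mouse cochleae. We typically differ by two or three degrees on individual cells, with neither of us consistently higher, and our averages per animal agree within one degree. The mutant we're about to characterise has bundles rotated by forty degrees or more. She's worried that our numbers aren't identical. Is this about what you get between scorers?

Yes, two or three degrees on individual cells is good agreement for hand-measured bundle angles. Two people will never put the vertex or the reference line on exactly the same pixels, and on something as small as a hair bundle that easily makes a few degrees.

What would matter is one of you reading consistently higher, or disagreement approaching the size of the effect. You have neither. Your animal averages agree within a degree, and the mutant rotation is more than ten times your disagreement on a single cell. Plotting her angles against yours, on axes wide enough to include a forty degree rotation, should reassure her.

Go ahead with the mutant. Write down the convention you've both been using, including the reference axis and which direction is positive, and agree how to record bundles with no clear vertex. Score blind to genotype where you can, and compare matched cochlear positions and hair cell rows, since orientation is still refining at birth. Show the spread of angles as well as the mean for each animal, because rotations in opposite directions can cancel out.

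Keep the double-scored data, too. They give you a ready-made sentence on scorer agreement for the methods.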